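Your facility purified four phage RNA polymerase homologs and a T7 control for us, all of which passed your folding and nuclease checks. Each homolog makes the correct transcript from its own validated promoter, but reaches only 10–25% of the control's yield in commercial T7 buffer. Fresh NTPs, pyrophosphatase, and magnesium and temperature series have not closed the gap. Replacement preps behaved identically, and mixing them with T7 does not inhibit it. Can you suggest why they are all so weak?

The likeliest cause is the commercial buffer, especially its pH. It was optimized for T7 at around pH 8, whereas some homologs peak sharply near 6.5 and make several times more RNA there. Your tests leave its pH and salt composition unexamined, while the replacement preps and mixing experiment argue against bad batches or an inhibitor.

I'd make buffer from scratch and test all four at pH 6.5 and 7.5, with T7 at equal molarity, since they may not all prefer acid. Use 40 mM MES and HEPES respectively, as Tris buffers poorly below 7. Include 5 mM fresh DTT and 0.1 mg/mL BSA, and set the pH at reaction temperature with NTPs and magnesium present. Then screen pH 6 to 9 in half-unit steps against 0, 75 and 150 mM potassium glutamate, using magnesium acetate to keep chloride low. Retune magnesium around each enzyme's best conditions, and compare full-length yields on a denaturing gel.

Alongside that, take samples from 5 to 120 minutes. An early plateau that fresh enzyme rescues indicates instability, which 0.01% Triton X-100 or 5 to 10% glycerol may help. A steady, low rate suggests slow initiation or a small active fraction, which our folding checks cannot exclude. Try more template and each phage's native first 10 to 20 transcribed bases. If that fails, we should test a tag-free version, particularly if the tags are C-terminal.

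They may also simply be less productive, since T7 is an unusually strong benchmark. In that case, three to five times more enzyme and a longer incubation is the practical way to recover yield.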